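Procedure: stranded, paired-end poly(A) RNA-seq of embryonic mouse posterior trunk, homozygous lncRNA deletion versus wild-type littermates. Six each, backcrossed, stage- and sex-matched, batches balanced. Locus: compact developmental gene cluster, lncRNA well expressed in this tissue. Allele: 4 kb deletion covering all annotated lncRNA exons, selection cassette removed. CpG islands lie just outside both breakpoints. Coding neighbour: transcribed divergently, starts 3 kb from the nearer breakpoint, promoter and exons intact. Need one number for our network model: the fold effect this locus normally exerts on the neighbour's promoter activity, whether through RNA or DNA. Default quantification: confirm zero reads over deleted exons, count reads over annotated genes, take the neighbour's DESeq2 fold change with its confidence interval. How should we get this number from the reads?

Let's start where a read counted for the neighbour comes from. We want it to represent initiation at the neighbour's own promoter, but the counter accepts any polyadenylated RNA crossing those exons on the right strand. Your matching and backcrossing deal with the obvious differences between embryos, and the cassette's promoter is gone. So what else could send polymerase through there?

The deletion removes the exons but leaves both CpG islands, and either could be a promoter. The nearer one may keep firing in the old lncRNA direction, but that runs away from the neighbour on the opposite strand, so it won't be counted. The far island is more troubling. It used to sit about 7 kb upstream of the neighbour and now sits about 3 kb away, with any termination signals in the deleted stretch gone. A transcript heading from it towards the neighbour could now run through or splice into the coding exons and use their poly(A) site.

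That RNA would survive selection, have the correct strand and be counted as the neighbour. You would still see zero reads over the deleted exons, and six replicates could give a tight interval around an effect the allele created. It could even mask a real loss of promoter activity. We don't know that this happens, but your reads can test it.

So I'd hold off on the default number. Align with novel junctions allowed, including the deletion allele in the reference, and compare genotypes on the neighbour's strand from the far island through the gene. Look for upstream coverage, and for splices or mate pairs joining upstream sequence to its exons.

If that contribution is negligible, use the DESeq2 wild-type/mutant ratio and interval, as a proxy for promoter activity that assumes unchanged RNA stability. If it is substantial, keep the gene-level ratio out of the model. Readthrough can cover even the first exon, so the number should then come from counting capped 5′ ends at the neighbour's own start site.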